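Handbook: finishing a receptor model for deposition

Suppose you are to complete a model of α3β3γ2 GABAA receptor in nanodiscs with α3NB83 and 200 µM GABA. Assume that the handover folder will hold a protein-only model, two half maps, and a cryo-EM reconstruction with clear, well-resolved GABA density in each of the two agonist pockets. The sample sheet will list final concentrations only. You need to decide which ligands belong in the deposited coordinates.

Build both GABA molecules by the standard procedure.

1. Base the decision on the density. Adding α3NB83 before GABA is known to leave one pocket of this receptor shut with no visible agonist, so concentration alone would be a poor guide. Here each pocket has clear ligand density, which means that problem is absent.
2. Proceed with the sample sheet you have. Whichever component went in first, well-resolved agonist at every site justifies modeling every site as occupied. New grids or a radioligand assay are unnecessary for this decision.
3. Fit each GABA into its own density. Copying one ligand across by superposition could hide small differences between the sites.
4. Refine the ligands with the surrounding side chains, using normal geometry restraints. These keep a small molecule chemically sensible while it settles into the map.
5. Review clashes, hydrogen bonds and agreement with the half maps, since these catch ordinary fitting errors.
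6. Deposit the model with both agonist pockets occupied, as the map supports.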